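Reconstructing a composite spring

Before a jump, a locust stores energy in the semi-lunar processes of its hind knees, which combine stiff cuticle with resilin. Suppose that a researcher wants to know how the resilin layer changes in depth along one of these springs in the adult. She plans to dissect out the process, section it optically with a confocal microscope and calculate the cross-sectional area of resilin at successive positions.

The most important choice is which signal will define resilin. Blue autofluorescence is tempting, but in a comparable spring, the pleural arch of adult froghoppers and planthoppers, the chitinous cuticle emits blue under 405 nm light. Tracing blue there does not isolate resilin, whereas Acridine Orange outlines it. Locusts lie outside the groups in which either the difficulty or the stain's selectivity has been established. The hopper procedure is thus the first thing to try, with its result verified on the locust material.

1. Free the process of muscle. Begin with five hours at 37°C in hyaluronidase/trypsin at 0.5 mg/ml. Keep proteinase K and collagenase out of the preparation, since they break down the resilin of hopper arches.
2. Before any staining, make a wide-field ultraviolet photograph with a DAPI filter set, exciting at 352–402 nm and viewing at 414–477 nm.
3. Immerse the specimen overnight in Acridine Orange, at 0.01 mg/ml in PBS containing 1% Triton X-100, with no Calcofluor White.
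4. Clear it by ethanol dehydration followed by mounting in methyl salicylate.
5. Acquire a dye stack at 488 nm, detecting 520–580 nm, and a cuticle stack at 405 nm, detecting 410–465 nm. Use the detector offset to reduce the cuticle's contribution to the dye stack.
6. Prepare another process without dye, and scan it in the same mountant at the same settings. This shows how bright the tissue alone is in the dye channel.
7. Project the dye stack in the orientation of the ultraviolet photograph. Proceed to measurement only if the outlines agree and the staining is clearly stronger than the unstained background.

Once these conditions are met, reslice the stack perpendicular to the spring's long axis. Assign blue signal beyond the stain to cuticle, and take the stained area in each slice as the resilin cross-section.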